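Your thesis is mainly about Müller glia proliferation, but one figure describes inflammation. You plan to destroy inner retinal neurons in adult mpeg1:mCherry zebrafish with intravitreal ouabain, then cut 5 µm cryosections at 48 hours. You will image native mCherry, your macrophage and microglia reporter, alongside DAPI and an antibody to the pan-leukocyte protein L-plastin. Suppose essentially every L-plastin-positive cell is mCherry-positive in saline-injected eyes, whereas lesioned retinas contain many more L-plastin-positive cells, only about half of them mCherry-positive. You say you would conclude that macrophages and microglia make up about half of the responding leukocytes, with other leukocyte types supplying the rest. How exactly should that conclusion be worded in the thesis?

The count depends on a macrophage still looking red when it reaches the microscope. In a saline-injected eye, resident microglia have had a long time to accumulate mCherry. By 48 hours after ouabain, the population probably includes newly arrived cells, recently divided cells and enlarged phagocytes. Their mpeg1 promoter activity may differ, new mCherry needs time to accumulate and mature, and division or growth dilutes what is already present. A true macrophage could therefore be dim before the eye is collected.

Fixation, cryoprotection and staining washes then cost some native fluorescence. A 5 µm section also keeps only part of each cell, possibly a rim of cytoplasm around engulfed debris. L-plastin is detected with antibody amplification, whereas mCherry is not, so such a fragment can pass one threshold and fail the other. It would then be counted as another leukocyte type without any evidence of what it is.

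The saline control rules out wholesale loss of mCherry during processing and substantial transgene silencing among resident cells. It does not establish sensitivity in activated or recruited cells, which are the ones in dispute. Neutrophils or lymphocytes could really contribute, but nothing in this panel positively identifies them.

Errors in the other direction seem smaller. Some adult B cells express mpeg1, but they are unlikely to dominate an acute sterile lesion. Engulfed nuclei could inflate DAPI counts, although scoring L-plastin cell outlines largely avoids that. Neither turns a missing red signal into a lineage assignment. For a supporting figure, narrowing the claim is sufficient.

The proposed conclusion carries a substantial risk of undercounting macrophages. Write: "At 48 hours after ouabain, L-plastin-positive leukocytes were more numerous than in saline controls, and approximately half showed detectable native mpeg1:mCherry fluorescence, consistent with macrophage or microglial identity. The remaining cells were not identified and may include macrophages or microglia with undetectable reporter, as well as other leukocytes."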